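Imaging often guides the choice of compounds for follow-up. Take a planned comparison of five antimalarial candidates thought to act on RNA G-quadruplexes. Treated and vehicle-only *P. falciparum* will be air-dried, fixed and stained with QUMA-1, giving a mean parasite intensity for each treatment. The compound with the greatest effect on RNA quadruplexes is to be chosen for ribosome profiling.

A ranking by overall brightness could reward an effect on DNA. Despite its RNA selectivity in human cells, QUMA-1 gives largely nuclear-looking staining in fixed *P. falciparum*, much of which DNase removes. Totals therefore overstate RNA. The supporting evidence is limited and qualitative, so no standard fraction can be subtracted.

Every treatment, including vehicle, requires parallel DNase, RNase and buffer-only slides, imaged at matched stages and identical settings. Only fluorescence that is both RNase-sensitive and DNase-resistant qualifies as candidate RNA quadruplex signal. Base the shortlist on changes in that component.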